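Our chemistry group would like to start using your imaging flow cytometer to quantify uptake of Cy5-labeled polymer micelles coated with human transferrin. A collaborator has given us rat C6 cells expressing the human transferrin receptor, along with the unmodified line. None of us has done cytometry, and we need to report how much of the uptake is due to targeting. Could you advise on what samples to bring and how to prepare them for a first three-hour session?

Bring both cell lines, each with four treatments: no micelles, transferrin micelles, matched Cy5 micelles without transferrin, and transferrin micelles plus excess free human holo-transferrin (about 1 mg/mL, added 30 minutes earlier and left in). Add transfectants given targeted micelles on ice to show surface binding, plus Cy5-only and viability-dye-only compensation controls, with some heat-killed cells in the latter. Eleven tubes is realistic for three hours including setup.

Seed six-well plates to give about a million cells per sample. Rinse and incubate in serum-free medium with 0.5% BSA for 30 minutes to clear bound transferrin, then add micelles for one hour at 37 °C. Match formulations by Cy5 fluorescence. Around 50 µg/mL polymer is a reasonable start, provided it exceeds the critical micelle concentration.

Wash three times with cold PBS, detach with Accutase and stain with a fixable viability dye, checking that it suits our lasers before ordering. Fix in 2% formaldehyde for 15 minutes, wash, strain and resuspend in 50 µL PBS in 1.5 mL tubes. That small volume matters, because dilute samples run very slowly. Bring them cold and dark, ideally the same day.

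We will set the laser using your brightest sample, collect about 5,000 focused, single, viable cells per tube, and use the images to separate internal from surface signal.

For reporting, subtract each line's untreated median from its internal Cy5 medians. The fraction due to targeting is then one minus the ratio of blocked to unblocked uptake. Uncoated micelles and parental cells provide cross-checks, but C6 cells have rat transferrin receptors that also bind human transferrin, so the difference between lines reflects only the added human receptor. Treat this session as a pilot, then run three independent repeats, which can go faster on a conventional cytometer if the signal proves mostly internal.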